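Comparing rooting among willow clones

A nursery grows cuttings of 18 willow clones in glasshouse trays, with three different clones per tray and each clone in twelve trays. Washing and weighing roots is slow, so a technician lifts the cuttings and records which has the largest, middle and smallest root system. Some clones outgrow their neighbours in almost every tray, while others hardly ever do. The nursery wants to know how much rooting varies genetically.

Such records arise when an observer orders unmeasured quantities, so only occasional reversals reveal the gaps. Consistent winners and losers therefore receive very uncertain means. A second-stage model weighted by inverse variance nearly ignores them and tends to understate genetic standard deviation (SD).

Plot each mean's variance against that mean. If the tails soar, retain all clones and add trays, or report only their order. Allow about 30 trays per clone when genetic SD is under twice residual SD, and possibly over 100 otherwise. These guides come from simulated farm designs, so simulate your own layout too.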